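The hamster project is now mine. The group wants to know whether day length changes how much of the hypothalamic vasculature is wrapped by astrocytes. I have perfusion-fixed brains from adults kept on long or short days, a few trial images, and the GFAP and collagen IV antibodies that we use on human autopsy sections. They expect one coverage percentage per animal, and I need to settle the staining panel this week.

My concern is whether collagen IV will show every vessel. In similarly fixed rats, it often fails to show the stretches with the most GFAP, which pulls measured coverage down. I cannot assume that hamsters do the same, so I will look.

I will add an endothelial stain under both day lengths, making sure it continues through dense wrapping and does not weaken GFAP. If it reveals collagen-negative stretches, it becomes my vessel outline. Any future perfused label needs those checks too, since in mice tomato lectin can leave vessels unmarked and fluorescent gelatin can diminish GFAP staining.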